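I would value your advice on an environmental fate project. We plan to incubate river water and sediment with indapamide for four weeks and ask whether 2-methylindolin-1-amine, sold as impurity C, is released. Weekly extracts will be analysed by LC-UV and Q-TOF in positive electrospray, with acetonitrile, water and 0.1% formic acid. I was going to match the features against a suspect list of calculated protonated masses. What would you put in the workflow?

Give this compound two entries on your list. It may be seen largely as [M+H−2H]⁺ at 147.0917, and its weak [M+H]⁺ at 149.1073 could be lost in a sediment background.

Buy the standard and inject it straight after dissolving, in full scan with low collision energy. Extract the masses separately at ±0.003 Da and overlay them on the UV chromatogram. Should 147.0917 be missing or fall outside the main UV peak, work with 149.1073. Should it appear alone, adopt it once a second lot or NMR has verified the material. Where both ions follow the peak, spike a blank sediment extract, start with 147.0917, and retain whichever has the better reproducible signal-to-noise ratio. Before reporting concentrations, make sure their ratio is steady over the calibration range and through the sequence.

The related degradant 2-methylindol-1-amine also gives 147.0917, so inject it too, if you can get it, and confirm that the two separate. Record release of impurity C only for incubations with a peak at the impurity C standard's retention time.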